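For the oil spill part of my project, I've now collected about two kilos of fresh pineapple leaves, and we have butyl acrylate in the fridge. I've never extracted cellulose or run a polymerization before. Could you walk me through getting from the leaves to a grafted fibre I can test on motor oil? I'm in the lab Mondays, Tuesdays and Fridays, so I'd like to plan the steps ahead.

Allow two weeks, using ceric initiation.

- Monday: Scrape out the fibres, wash, and dry at 60 °C.
- Tuesday: Heat in 5% NaOH (80 °C, two hours), rinse neutral, and press. Drying can close pores and may hinder grafting, so refrigerate weighed portions in water until Friday, drying just one to find their dry mass.
- Friday: Pass the acrylate through basic alumina to remove inhibitor. Purge drained fibre (1 g dry equivalent) in 100 mL of 0.1 M nitric acid with nitrogen. Add 0.3 g ceric ammonium nitrate, then 3 mL monomer. Stir under nitrogen (40 °C, three hours), then wash.
- Monday: Soxhlet extract homopolymer with acetone all day, then dry.
- Tuesday: Weigh and check for the IR ester band near 1730 cm⁻¹.
- Friday: Soak in oil for 15 minutes, drain for one, and weigh, alongside dry ungrafted fibre.

Graft in a fume hood, supervised, with gloves and goggles. Freeze spare leaves before they rot.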